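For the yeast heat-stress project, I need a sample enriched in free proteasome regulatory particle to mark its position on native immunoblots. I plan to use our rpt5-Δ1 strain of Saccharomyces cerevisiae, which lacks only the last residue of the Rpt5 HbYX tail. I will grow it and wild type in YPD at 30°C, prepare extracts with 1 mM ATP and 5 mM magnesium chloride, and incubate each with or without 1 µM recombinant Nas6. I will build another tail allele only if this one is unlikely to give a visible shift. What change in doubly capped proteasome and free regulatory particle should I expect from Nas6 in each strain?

In growing cells, the regulatory particle docks by inserting Rpt tails into pockets on the core's alpha ring. Removing the last Rpt5 residue displaces the terminal carboxylate that pairs with the pocket lysine, so this small deletion should largely disable that contact. The Rpt2 and Rpt3 tails remain, and at 30°C they should support a substantial pool of capped proteasomes with a weakened interface.

On extraction, ATP and magnesium help preserve those complexes. The untreated mutant may therefore resemble wild type, with perhaps some extra free regulatory particle. Endogenous Nas6 is unlikely to have exhausted the susceptible pool, because its supply is limited and assembly continually replenishes capped particles.

Added Nas6 binds the C-terminal domain of Rpt3, where it can obstruct association with the core. Its binding to Rpt3 might suggest that an Rpt5 allele is the wrong choice. However, the tails secure one shared interface, so losing the Rpt5 contact should give Nas6 more opportunities to capture loosened or detached particles, while leaving its binding site intact. At 1 µM, Nas6 should exceed the regulatory particle in a typical extract. Wild-type complexes, with every contact present and ATP supplied, should offer few such opportunities.

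Each cap removed turns a doubly capped proteasome into a singly capped one, or a singly capped one into free core. The singly capped band is thus both fed and drained, and may change little. Released regulatory particle should stay soluble and largely intact, with bound Nas6 opposing redocking before loading. No purification step discards it, and an antibody against a regulatory subunit will detect it. Nas6 adds only about 26 kDa to roughly 900 kDa, too little to spoil a position marker.

Proceed with rpt5-Δ1 and do not build another allele. Expect Nas6 to visibly reduce doubly capped proteasome and increase free regulatory particle in the mutant, with little or no change in either in wild type. Use the Nas6-treated mutant extract as the marker. A visible shift is likely, although this is a mechanistic forecast and its size is uncertain.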